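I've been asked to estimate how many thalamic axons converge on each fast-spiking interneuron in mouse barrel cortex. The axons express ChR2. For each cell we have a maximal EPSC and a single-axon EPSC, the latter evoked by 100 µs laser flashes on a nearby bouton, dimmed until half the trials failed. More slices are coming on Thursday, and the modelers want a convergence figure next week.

The obvious move is to divide the maximal current by the average success. But that assumes each success is a full unitary response. A barely stimulated bouton may release only about one vesicle, late and irregularly, perhaps because slow depolarization admits less calcium. If my denominator is 40% of its true value, I will count two and a half times too many axons.

So Thursday goes to remeasuring the denominator. At each bouton I'll raise energy (power × duration) from below threshold, taking 80–100 trials per level and searching at least 10 ms after each flash. I'll plot success amplitude, failures, latency and jitter, then take the lowest energy where the first two have leveled off and timing is tight.

Isolation will come from a spot about 10 µm wide. Moved in 2 µm steps at that energy, it should lose the response within about one diameter. Convergence is then roughly maximal EPSC divided by mean plateau EPSC, counting failures in both.

Reports of this effect are mixed, so I'll compare threshold and plateau successes before rejecting our old values.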